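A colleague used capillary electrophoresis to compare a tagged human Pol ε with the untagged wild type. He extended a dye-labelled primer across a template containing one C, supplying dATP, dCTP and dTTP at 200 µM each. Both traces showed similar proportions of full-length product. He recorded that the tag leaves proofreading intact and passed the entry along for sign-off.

This conclusion needs another experiment. Under these conditions, even exonuclease-dead Pol ε resembles wild type, which readily crosses C, mostly by incorporating A. That holds whichever instrument separates the products.

Repeat with a single template A, G or T and withhold the matching nucleotide. Retain 200 µM for the others, match polymerase activities and provide a several-hundredfold surplus of DNA. From peak areas, calculate 100 × full-length / (full-length + stalled) over minutes one to four, checking that it stays level. Experience elsewhere is mixed, so include exonuclease-dead enzyme and confirm that it exceeds wild type before clearing the tag.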